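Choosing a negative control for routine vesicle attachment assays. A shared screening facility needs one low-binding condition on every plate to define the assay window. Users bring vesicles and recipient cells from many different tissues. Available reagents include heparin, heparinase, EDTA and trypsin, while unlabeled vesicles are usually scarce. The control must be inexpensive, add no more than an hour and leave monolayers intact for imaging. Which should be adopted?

Adopt heparin, present during binding. It's cheap, needs no spare vesicles and leaves monolayers intact. Preincubate the labeled vesicles with 100 µg/mL for 30 minutes, then add the mixture to the cells, keeping that concentration throughout. Bind for your usual time, ideally at 4°C to limit uptake, and wash with buffer containing calcium and magnesium.

Its limitation is that inhibition varies between vesicle and cell pairs, so it defines the heparin-sensitive window and may not reach the true floor. Qualify each new pair once at 0, 10, 100 and 500 µg/mL, with a preset criterion such as at least 50% inhibition and clear separation from untreated wells. Keep wells without vesicles on every plate, and use those to set the floor for pairs that fail, recording that they measure background only.

EDTA and trypsin round up or detach cells, and unlabeled competition consumes too much material. Heparinase costs more and only addresses heparan sulfate, which can be a barrier between fibroblasts and their vesicles, so digestion may raise binding even where heparin lowers it. The direction varies between systems, so anyone using it should check their own pair against a mock digest. For resistant pairs needing a biological control, trypsinize the vesicles alone and quench with soybean trypsin inhibitor, checking that the label survives.

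Buy one large lot of unfractionated heparin and freeze aliquots, since lots vary. Include a coated well without cells during qualification, because vesicles sticking to the plate can make a good inhibitor look poor.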